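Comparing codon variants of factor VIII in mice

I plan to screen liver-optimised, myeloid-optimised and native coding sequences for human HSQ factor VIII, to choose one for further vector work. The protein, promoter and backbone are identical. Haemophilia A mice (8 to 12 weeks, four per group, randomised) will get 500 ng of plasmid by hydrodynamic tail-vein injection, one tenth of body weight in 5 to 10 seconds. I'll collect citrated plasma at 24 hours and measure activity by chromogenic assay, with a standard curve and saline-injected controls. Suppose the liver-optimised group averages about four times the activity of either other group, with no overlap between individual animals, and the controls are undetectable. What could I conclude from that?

Hydrodynamic injection briefly forces plasmid into liver cells, mainly hepatocytes. Expression begins within hours and is usually near its peak at around one day. Plasma factor VIII then reflects the balance between secretion and clearance, and the chromogenic assay measures it through its ability to support factor Xa generation. Haemophilia A mice provide essentially no background, as your saline controls confirm.

Could a single sample at 24 hours simply catch three similar curves at different stages? That would require the constructs to differ greatly in onset or early decline. They share a promoter, backbone and delivery method, so their timing should be broadly alike. They also encode the same protein, which should be cleared at the same rate, and one day is too early for an antibody response. Human factor VIII has a half-life of only several hours in mice, so the measurement mainly reflects recent production, and a shift of a few hours near the peak is unlikely to give a fourfold gap. Any advantage from more stable mRNA or better translation is exactly what you are screening for. Persistence over weeks is a separate property, which belongs to the work with the final vector.

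Injection efficiency varies between mice, and four per group gives only a rough estimate of the effect size. Even so, randomised groups with a fourfold difference and complete separation from both comparators are convincing enough for a screen.

You could conclude that the liver-optimised sequence produces substantially more active factor VIII after delivery to mouse liver than either the native or the myeloid-optimised sequence, by about fourfold at 24 hours. It is the one to take forward.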